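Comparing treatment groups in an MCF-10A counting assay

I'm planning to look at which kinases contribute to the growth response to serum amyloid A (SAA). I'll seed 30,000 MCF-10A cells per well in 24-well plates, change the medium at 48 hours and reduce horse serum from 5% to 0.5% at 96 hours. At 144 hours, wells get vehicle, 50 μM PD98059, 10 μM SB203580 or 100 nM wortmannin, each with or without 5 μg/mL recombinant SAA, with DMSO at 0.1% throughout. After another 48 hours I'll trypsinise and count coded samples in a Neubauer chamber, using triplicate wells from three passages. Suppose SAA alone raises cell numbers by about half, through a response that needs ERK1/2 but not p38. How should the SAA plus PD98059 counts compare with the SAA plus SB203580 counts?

PD98059 prevents MEK from activating ERK1/2, so at 50 μM it should remove most or all of an ERK-dependent response. SB203580 inhibits p38α and p38β, which this response doesn't need, so the SAA increase should persist. DMSO is matched throughout and cannot explain a difference.

Six days of growth could leave these wells near confluence, which would matter if it left no room for a response. However, you are supposing that SAA raises counts by half under these same conditions, so there is an increase available to block.

The inhibitors could also change cell numbers without SAA. MCF-10A cells use ERK for ordinary proliferation, so PD98059 may lower the baseline, but that would widen the expected gap. To erase the gap, SB203580 alone would have to leave about a third fewer cells than PD98059 alone, which is unlikely over 48 hours in dense, serum-reduced cultures. Your inhibitor-only wells will let you express each SAA response against its own baseline.

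Taking vehicle as 100 and SAA alone as 150, expect roughly 100 with SAA plus PD98059, somewhat less if basal growth falls or somewhat more if inhibition is incomplete. Expect roughly 150 with SAA plus SB203580. The SAA plus PD98059 counts should therefore be about a third lower than the SAA plus SB203580 counts.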